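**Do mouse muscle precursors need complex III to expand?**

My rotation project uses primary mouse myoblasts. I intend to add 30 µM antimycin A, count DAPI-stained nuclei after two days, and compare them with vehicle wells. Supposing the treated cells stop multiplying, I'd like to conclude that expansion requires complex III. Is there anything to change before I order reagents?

**Best answer:** Order several antimycin A lots from different suppliers and compare them side by side in a single serum batch. In rat cardiomyoblasts at 50 µM, one lot stops growth while another largely spares it. Whether that extends to your myoblasts and dose is unsettled, so don't assume that lots are interchangeable. Repeating an arrest with one bottle would neither reveal such a difference nor show that complex III caused it. Put every lot on the plate with your vehicle wells, and report their counts separately before claiming a requirement.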